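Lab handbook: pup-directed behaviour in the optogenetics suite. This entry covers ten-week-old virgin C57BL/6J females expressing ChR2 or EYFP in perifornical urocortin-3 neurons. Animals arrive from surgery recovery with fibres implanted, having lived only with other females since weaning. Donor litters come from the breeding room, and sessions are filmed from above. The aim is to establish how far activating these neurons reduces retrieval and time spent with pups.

1. Allow no pup contact beforehand, including baselines, familiarisation or screening. A single unstimulated first encounter can establish parenting that stimulation no longer overrides.
2. Habituate females to the room and tether without pups, so they settle without learning to parent.
3. Run ON, OFF, ON on consecutive days. Do not counterbalance, because half would meet pups unstimulated. Treat EYFP females identically to measure practice.
4. Put two pups, one to four days old, opposite the home nest. Remove them five minutes after first snout contact to limit learning. Stop at once for any bite.
5. Log pups retrieved, latency, nest time with pups and investigation bout length. Censor non-retrievers' latencies, since exclusion would discard the most affected animals.
6. Test the group-by-session interaction, because the deficit is expected mainly in the second ON session. Confirm that controls improve.
7. Compare groups during OFF, because carryover would shrink the contrast.

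Support for the order effect is limited, and clearest for latency. This schedule cannot distinguish acute from cumulative suppression.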